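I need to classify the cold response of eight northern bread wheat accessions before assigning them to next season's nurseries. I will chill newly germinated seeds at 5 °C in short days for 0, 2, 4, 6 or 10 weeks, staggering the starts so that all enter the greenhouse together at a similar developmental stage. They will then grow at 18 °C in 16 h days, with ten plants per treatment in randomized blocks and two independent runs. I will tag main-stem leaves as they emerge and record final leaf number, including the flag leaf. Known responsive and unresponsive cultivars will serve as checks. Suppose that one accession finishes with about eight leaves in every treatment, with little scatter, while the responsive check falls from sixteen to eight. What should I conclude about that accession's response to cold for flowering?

The unchilled plants carry most of the argument. They finish at about eight leaves, and ten weeks of cold takes none away. Since the main stem stops initiating leaves when its apex turns reproductive, this suggests that the transition comes at the same developmental point with or without chilling.

My cold treatment is also a short-day treatment, and short days can replace part of the cold requirement in some wheats. That would complicate a fall in leaf number, including the one in the check. It cannot explain this accession, though, because its zero-week plants get neither cold nor short days and are already early. Seedlings also develop slowly at 5 °C, which could distort days to heading, but I am matching stages at transfer and counting tagged leaves, so that should not mislead me.

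Could the greenhouse be satisfying a requirement unnoticed? At 18 °C I expect very little vernalization, and the responsive check reaching sixteen leaves shows that these conditions leave a substantial requirement unmet. The 16 h days hasten flowering, but they also remove the photoperiod delay that could obscure a benefit from cold. The same check falling to eight shows that the chilling works.

A flat response could also mean that ten weeks is too short for a very demanding northern winter type. Such a plant should stay vegetative or make many leaves, however, and eight is the count of my fully chilled check. There is a lower limit on leaf number, so little room remains for a reduction, but being near that limit without cold is just what I would expect of a spring type. With little scatter, ten plants per treatment and two runs, I am unlikely to be missing more than a small effect or averaging over a mixture of habits.

I would therefore conclude, with high confidence, that this accession needs no cold to flower and shows no appreciable vernalization response under these long days. I can classify it as spring habit for flowering and assign it to the nurseries on that basis.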